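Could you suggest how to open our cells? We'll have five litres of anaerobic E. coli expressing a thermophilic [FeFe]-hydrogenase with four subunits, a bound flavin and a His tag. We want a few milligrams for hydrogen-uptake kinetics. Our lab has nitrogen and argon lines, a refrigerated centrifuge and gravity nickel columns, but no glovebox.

Most people would worry first about air, but your two gas lines provide enough protection to recover this enzyme active.

I'd think harder about how many parts must stay intact. Purification by a tag selects for the tag, so a treatment can disable an elaborate catalyst and still deliver a respectable yield.

For you, the tempting treatment is a detergent cocktail in a closed tube. After B-PER, this complex still comes off nickel, but can have less than a fortieth of the activity that sonication gives. Your kinetics would make a good enzyme look sluggish. Nobody knows whether the fault lies with detergent, oxidation or lost cofactor, so use sonication and its buffer together.

Flush the pellet with argon and resuspend it in 50 mL of nitrogen-saturated 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I. Sonicate at about 20% amplitude, 5 seconds on and 5 off, for 40 minutes overall, under argon and below 10 °C. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C, and load the column promptly.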